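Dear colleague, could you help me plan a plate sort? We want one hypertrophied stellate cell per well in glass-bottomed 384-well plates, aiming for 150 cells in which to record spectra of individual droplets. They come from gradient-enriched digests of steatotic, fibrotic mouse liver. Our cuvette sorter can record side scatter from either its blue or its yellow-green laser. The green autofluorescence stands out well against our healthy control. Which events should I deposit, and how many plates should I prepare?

Deposit the green cells with intermediate side scatter. The most granular ones look like the richest source of droplets, but would fill most wells with opaque, diffusely glowing cells. Their fluorescence would still look perfectly pure on the sorter.

Use a 100 µm nozzle at roughly 25 psi, and gate out debris and doublets. Put side scatter on a linear scale so the bands spread apart, and take it from the 561 nm laser to avoid possible pickup of droplet fluorescence. Keep only events greener than both your control and the dim population.

Before plating, sort samples of the middle and upper bands and examine 100–200 cells apiece under phase contrast and fluorescence. End your gate where opaque cells become the majority. Do this yourself, as the boundary has had little testing across instruments and preparations vary widely.

Expect roughly every second deposited cell to be intact. Wells needed equal 150/(intact fraction × measured recovery), so start with two plates. Record spectra the same day, only from cells whose fluorescence sits in separate droplets.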